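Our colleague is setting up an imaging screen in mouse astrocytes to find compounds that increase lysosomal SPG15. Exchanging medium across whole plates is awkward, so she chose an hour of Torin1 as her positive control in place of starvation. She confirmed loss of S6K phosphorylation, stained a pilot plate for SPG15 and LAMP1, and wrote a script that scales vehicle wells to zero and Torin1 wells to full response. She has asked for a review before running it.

Substituting Torin1 for starvation is routine, but here it could turn the scale upside down. Starvation releases mTORC1 from lysosomes, while Torin1 can hold it there, and the S6K blot looks alike either way. In HeLa cells, an hour of inhibitor strips away even basal SPG15 puncta, whereas starvation adds to them. If astrocytes behave similarly, her script will reward compounds that remove SPG15.

She should establish the direction in astrocytes first, comparing an hour of vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin. Adding an mTOR stain will show whether it disperses or stays punctate. Where it is trapped, she should anticipate possible SPG15 loss. RagC knockdown will show whether her baseline is far enough above the floor to reveal that.

She should count puncta at a fixed threshold, retain cells with none, and divide treated means by vehicle means within each replicate. Starvation should become the positive control if it raises recruitment. Exclusion by mTORC1 is unproven, and she could test it by asking whether RAPTOR knockdown prevents any drug-induced loss.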